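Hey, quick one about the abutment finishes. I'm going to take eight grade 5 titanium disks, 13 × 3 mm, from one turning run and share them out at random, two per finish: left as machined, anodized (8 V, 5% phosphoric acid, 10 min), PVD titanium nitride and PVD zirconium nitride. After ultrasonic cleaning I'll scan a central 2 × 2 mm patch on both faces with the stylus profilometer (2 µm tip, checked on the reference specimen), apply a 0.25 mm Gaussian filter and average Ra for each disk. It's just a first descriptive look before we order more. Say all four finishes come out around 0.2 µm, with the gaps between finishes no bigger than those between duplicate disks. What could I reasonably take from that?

At around 0.2 µm, most of what the stylus sees will be the turning marks, so my first thought is whether the groups could have started with different textures. That would matter if each finish came from its own machining batch, but yours come from one run and are assigned at random. Any drift from tool wear becomes ordinary scatter between disks, which your duplicates give you a rough feel for. For starting differences to hide a substantial coating effect, they would also have to cancel it by chance, so I wouldn't worry about that here.

Similar values also make physical sense. Anodizing at 8 V grows an oxide only about 15 to 20 nm thick, which follows the existing grooves. PVD nitrides are usually a micrometre to a few micrometres thick, but they also tend to reproduce the surface underneath. Heavy droplet deposition can roughen them, and if that had added much to Ra, you would expect both coated disks to stand above the machined pair.

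Averaging the two faces gives you a steadier value for each disk, though you still have two disks per finish. That is enough to reveal a gross change, such as a doubling of Ra against closely agreeing duplicates, while a shift of a few hundredths of a micrometre could go unnoticed. The result also describes roughness at the scale your 2 µm tip and 0.25 mm filter capture.

So you could reasonably conclude that all four finishes have an Ra of about 0.2 µm on this turned surface, and that none of the treatments made it noticeably rougher or smoother than the variation between disks. Report both disk values for each finish with the measurement settings, and go ahead with the order, using the duplicate spread as a rough guide to how many you need.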